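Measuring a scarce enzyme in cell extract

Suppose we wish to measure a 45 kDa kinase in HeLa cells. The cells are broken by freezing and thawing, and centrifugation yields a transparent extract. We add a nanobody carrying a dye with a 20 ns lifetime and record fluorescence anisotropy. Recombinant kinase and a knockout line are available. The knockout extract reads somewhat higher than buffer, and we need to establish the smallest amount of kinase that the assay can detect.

Digest the extract's nucleic acids before estimating any limit. Centrifugation removes debris, but soluble DNA and RNA remain, and they can slow the probe by raising viscosity or binding a cationic dye. Anisotropy follows r = r0/(1 + τ/θ), where r0 is about 0.4, τ is the lifetime and θ is the rotational correlation time. A slowed free probe therefore resembles a bound one. Subtracting the blank removes this offset without recovering the lost range.

Freeze-thaw three times in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type nuclease, starting with 90 minutes at 37 °C for 50 million cells per mL. Centrifuge at 20,000 × g for 20 minutes at 4 °C, and read the supernatant after 10 minutes with probe. Extend digestion until the background levels off, checking by immunoblot that the kinase remains intact and soluble.

Subtract the reading of an irrelevant nanobody bearing the same dye. Calibrate below saturation in digested knockout extract, and calculate the limit as 3.3σ/slope, where σ is the standard deviation of digested blanks.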